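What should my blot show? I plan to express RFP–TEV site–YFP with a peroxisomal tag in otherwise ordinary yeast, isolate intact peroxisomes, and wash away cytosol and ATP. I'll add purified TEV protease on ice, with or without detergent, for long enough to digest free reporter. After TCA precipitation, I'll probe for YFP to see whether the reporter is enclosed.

Best answer: You are treating survival of a substrate as proof that a membrane shields it. That fails if the enzyme can cross with its substrate and carry on working. This probably happens in living yeast expressing TEV, because peroxisomes admit folded proteins with partners attached. Blots then undercount import, so import speed has to be judged from where the RFP ends up, weighted by compartment volume.

But a ride requires ongoing import. Your protease first meets the organelles when they are cold, washed and without ATP, and the enclosed reporter is already inside. Nothing can carry it through.

Expect enclosed reporter to stay full length without detergent and to be cut once detergent opens the membrane. Run the two samples side by side, and read the protected band as enclosed protein.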